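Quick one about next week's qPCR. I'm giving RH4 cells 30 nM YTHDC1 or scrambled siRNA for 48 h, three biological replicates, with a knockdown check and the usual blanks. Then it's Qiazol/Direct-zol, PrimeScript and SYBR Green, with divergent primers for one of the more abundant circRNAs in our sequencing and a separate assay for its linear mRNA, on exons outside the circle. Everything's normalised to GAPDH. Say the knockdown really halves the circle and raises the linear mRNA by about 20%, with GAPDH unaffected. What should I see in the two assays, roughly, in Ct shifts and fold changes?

At near-100% efficiency, the Ct shift is minus the base-two logarithm of the fold change, so the main question is whether each assay sees only its intended RNA. Your linear primers lie outside the circle, so the circle won't contribute to that signal.

The divergent primers could in principle pick up linear RNA through mispriming or template switching during reverse transcription. However, that background would have to be substantial. If it made up 10% of the control signal and rose with the mRNA, you would read 0.57 instead of 0.50, and it would take about 70% to erase the drop. For an abundant circle with a defined back-splice junction, such rare events are unlikely to approach that level. A single melt peak and a sequenced product are reasonable confirmation of the assay. Reverse transcription can also go round a circle more than once, but that applies equally to both treatments and cancels in the ratio.

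You should see the circle come up about one cycle later after knockdown (ΔΔCt of +1, or 0.5-fold) and the linear mRNA about a quarter of a cycle earlier (ΔΔCt of −0.26, or 1.2-fold), with GAPDH steady at equal input. The circle-to-linear ratio should fall to about 0.42 of control. Make sure the PrimeScript reaction includes random hexamers, since the circle has no poly(A) tail. The halving should be clear, while the linear rise is close to ordinary qPCR scatter and may not reach significance with three replicates.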